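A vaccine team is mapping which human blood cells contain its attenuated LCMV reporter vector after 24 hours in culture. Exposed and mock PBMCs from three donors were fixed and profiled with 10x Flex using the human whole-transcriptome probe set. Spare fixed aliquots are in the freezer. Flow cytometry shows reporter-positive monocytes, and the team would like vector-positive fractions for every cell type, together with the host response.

Design custom probes against the vector and run the spare aliquots with them. The need follows from how these reads are made.

In Flex, pairs of probes hybridize to chosen RNA targets and are then ligated, barcoded and sequenced. The expected count for a gene is therefore roughly its number of RNA molecules, multiplied by the probe pairs targeting it, multiplied by the recovery per pair. The human panel has no pairs for the vector, so that product is zero however much vector RNA a cell holds.

Ordering custom oligos would be premature with a standard 10x 5′ library. There, oligo-dT captures LCMV RNA despite the absence of a poly(A) tail, and realigning to an extended reference is usually enough. These libraries were made from probes, with no oligo-dT copying of cellular RNA, so there are no overlooked vector reads to recover. The usual procedure for a target outside the panel applies.

1. Follow the manufacturer's guidance to design probe pairs for NP, GP, L, Z and the reporter transcript, screening them against human sequences.

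2. Add them to the human panel at hybridization, and try one exposed aliquot and its mock first. Check that the monocyte signal is broadly consistent with the flow data before processing the rest.

3. Enter the new targets in both the probe set file and the reference, and analyze all samples identically.

4. Set a positive threshold above background. Mocks reveal nonspecific probe signal, while empty droplets and lymphocytes from exposed samples help reveal ambient signal.

5. Divide positive cells by total cells for each donor and type. Report depth-normalized NP among positives separately, because the number of cells reached and the amount per cell can differ.

6. Compare host genes among positive, exposed negative and mock cells within each type.

The resulting fractions describe detectable vector RNA. They can omit weakly infected cells, and they do not show that a cell is releasing virus.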